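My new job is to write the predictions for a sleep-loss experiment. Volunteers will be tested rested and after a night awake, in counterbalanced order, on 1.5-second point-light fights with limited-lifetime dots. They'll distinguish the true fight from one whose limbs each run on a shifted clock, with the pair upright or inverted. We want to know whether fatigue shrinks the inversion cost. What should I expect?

Practice across sessions is the obvious objection, but counterbalancing keeps it from favouring either state.

I'm more concerned that the decoy is assembled from perfectly normal pieces. If a decoy draws on the same perceptual ability as the target, interfering with that ability can blunt both impressions without bringing them any closer.

An arm running late is still a convincing arm, so both fights probably look like people until they're turned over. Whatever the reason, this scheme gives roughly matching thresholds in the two orientations. I should expect a ratio near one even in rested volunteers, and we might declare the inversion cost immune to fatigue without ever having produced one.

I'll ask that we shift joints against each other within each limb. With three limbs of three joints, that means drawing three offsets between −kS/2 and +kS/2, for duration S and strength k, and recycling them in every limb in newly randomized order. Each orientation gets its own staircase. I can't foretell what fatigue will do, but with that change I can predict rested thresholds about twice as high inverted as upright.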